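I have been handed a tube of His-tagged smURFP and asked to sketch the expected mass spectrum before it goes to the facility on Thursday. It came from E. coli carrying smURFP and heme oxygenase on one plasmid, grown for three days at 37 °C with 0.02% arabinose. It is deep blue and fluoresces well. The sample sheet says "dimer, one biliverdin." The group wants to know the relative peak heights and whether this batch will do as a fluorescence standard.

One biliverdin per dimer would give equal peaks for empty (apo) and loaded (holo) chains. But that treats loading as a constant of the protein, when it depends on how hard the cells were induced. For this system, 0.02% arabinose is strong. Chains probably accumulate faster than biliverdin is made, and neither the shared plasmid nor the long culture ensures that supply catches up.

So I will sketch a dominant apo peak and a holo peak roughly a quarter as tall, about 583 Da heavier. That would make a poor standard.

The most useful change is less inducer. I will grow cultures at 0.02% and 0.002%, expecting most chains to be loaded in the second, and judge them on occupancy as well as yield.

Each preparation needs denaturing intact-protein LC-MS. I will sum the scans across the elution of both forms, deconvolute, and calculate f = holo/(apo + holo), assuming they ionize similarly. The average dimer carries 2f chromophores. Both sites can fill, so f above 0.5 simply means that some dimers carry two.

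For the standard, I will take the weakly induced batch and mix 40 µM protein with 400 µM biliverdin in PBS containing 10% fetal bovine serum. After shaking for 24 hours at 37 °C, I will remove serum and free pigment on nickel resin and measure again. The apo peak should nearly vanish, and chromophore absorbance per unit of total protein should rise. Fluorescence or a zinc-stained gel would only tell me that some pigment is attached.

The evidence for these proportions is thin, so my own spectra will decide. I also cannot count on rescuing the original tube, since the incubation is only known to saturate material that starts well loaded.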